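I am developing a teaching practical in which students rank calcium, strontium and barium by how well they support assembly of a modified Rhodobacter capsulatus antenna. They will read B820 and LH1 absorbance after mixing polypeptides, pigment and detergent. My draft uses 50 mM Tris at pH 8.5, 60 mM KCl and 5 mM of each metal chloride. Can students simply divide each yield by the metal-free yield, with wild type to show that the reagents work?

Drop the KCl first, or they may be dividing by zero. Your metal-free tube has an ionic strength near 0.075 M. For an engineered antenna on the edge of stability, even 0.06 M can hide unaided assembly and make a helpful metal seem obligatory. Wild type is too tolerant to expose this. Avoid phosphate too, since the customary recipe reaches about 0.12 M and precipitates calcium.

Have students work out I = ½Σcz², using molarity and charge for every ion, and keep the baseline around 0.02 M. Per 100 mL, use only 435 mg Tris base and 221 mg Tris hydrochloride, without back-titration.

Once matched polypeptides and pigment are mixed, take octyl glucoside through 0.9%, 0.75% and roughly 0.64% to optimize B820. Portion it out, add the metals, and cool to 4 °C. Each chloride adds 0.015 M, so include a 15 mM NaCl tube beside the plain one. Express yields relative to free pigment, and quote ionic strength with every ratio.

These figures are provisional and come from calcium work, so try several salt levels yourself before class.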